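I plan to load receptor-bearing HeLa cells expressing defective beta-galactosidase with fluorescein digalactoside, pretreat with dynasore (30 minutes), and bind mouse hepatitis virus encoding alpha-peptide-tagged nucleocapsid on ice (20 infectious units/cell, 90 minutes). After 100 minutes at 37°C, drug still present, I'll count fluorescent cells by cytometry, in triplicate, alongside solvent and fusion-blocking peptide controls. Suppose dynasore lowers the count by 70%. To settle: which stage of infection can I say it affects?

A cell becomes fluorescent when tagged nucleocapsid reaches the cytosol, complements the defective enzyme and allows the substrate to be cleaved. The count therefore reflects binding, uptake, trafficking and fusion together. The question is whether treated and solvent cells differ in anything else that produces signal.

One possible difference is newly made nucleocapsid. The virus encodes the tag, so solvent cells could gain signal from gene expression, and a replication inhibitor would then resemble an entry inhibitor. The fusion-blocking peptide would not reveal this, since it removes both sources. However, new protein would have to account for most of the positive cells to explain a 70% fall. Within 100 minutes, the virus would need to enter, translate its replicase, establish RNA synthesis, and make and translate subgenomic messages, leaving time for complementation and cleavage. Substantial nucleocapsid synthesis normally takes hours, whereas 20 infectious units per cell supply many ready-made copies immediately. New synthesis should contribute little.

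A second difference is that only the treated cells develop their signal in dynasore, so any effect on the reporter would not cancel. Substrate loading precedes treatment, which removes unequal loading as an explanation. The drug would instead have to inhibit the enzyme, quench fluorescein or cause leakage strongly enough to push most positive cells below the gate. With intact cells and reasonably separated populations, that is much less likely than its expected effect on endocytosis, on which this virus relies.

The supported conclusion is that dynasore inhibits entry, at or before fusion and delivery of nucleocapsid to the cytosol. Reduced dynamin-dependent uptake is the likeliest explanation, but the drug is present throughout, so this readout cannot separate binding, internalisation, trafficking and fusion itself. Naming one of those steps would require separate binding and internalisation measurements.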